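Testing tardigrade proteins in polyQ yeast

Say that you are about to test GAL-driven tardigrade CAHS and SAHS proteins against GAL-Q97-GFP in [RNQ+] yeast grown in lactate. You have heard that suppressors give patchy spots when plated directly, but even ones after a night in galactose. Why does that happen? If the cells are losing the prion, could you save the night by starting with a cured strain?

The cause is unknown. Loss of Rnq1 seeds is one possibility, as are some other adaptation and enrichment of cells making less Q97. Cells without Rnq1 aggregates are known to be more resistant to Q97, however, so curing would weaken the very toxicity you want to suppress. Keep the prion and the overnight step.

1. Transform one [RNQ+] stock afresh with the candidates, Hsp104 and empty vector, so that all share a history.
2. Grow at 30°C in selective medium with 0.67% yeast nitrogen base and 2% lactate, which leaves both genes uninduced.
3. Shift every strain to 2% galactose overnight. This lets suppressors grow uniformly while inactive candidates still fail. Avoid days of passaging, which raises soluble Rnq1 even in wild type.
4. Spot density-matched tenfold dilutions on galactose, and on glucose to show loading.
5. Judge each candidate against identically treated vector. Count colonies on any direct spots too, since scattered growth occurs only with certain genes.
6. Retransform the winners, and pursue those that rescue again while still expressing Q97.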